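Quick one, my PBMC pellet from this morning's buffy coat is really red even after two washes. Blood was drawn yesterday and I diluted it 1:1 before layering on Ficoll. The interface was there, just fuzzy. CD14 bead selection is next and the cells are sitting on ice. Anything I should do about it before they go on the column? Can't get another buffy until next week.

Go ahead with the selection today. Red cell carryover and a fuzzy interface are common with day-old blood, and red cells don't bind CD14 beads, so most will wash through.

Since your pellet is really red, I'd do one short lysis first to make counting easier and help the column flow:

- Resuspend in 5 to 10 mL of ACK buffer for 3 to 5 minutes at room temperature.
- Top up to 50 mL with cold PBS containing 0.5% BSA and 2 mM EDTA, then spin at 300 g for 10 minutes. Leftover pinkness is fine.
- Count nucleated cells and pass them through a 30 to 40 µm strainer, since clumps block columns.
- For standard Miltenyi beads, use 80 µL buffer and 20 µL beads per 10 million cells for 15 minutes in the fridge, then wash and load.

If you have no lysis buffer, just strain, load and give the column an extra wash. I wouldn't repeat the Ficoll, as you'd lose monocytes.

Older blood also carries over granulocytes, so check an aliquot of the eluate for CD14 and CD15 or CD66b. If purity is below about 90%, pass it over a fresh column. Keep the flow-through until you've counted your yield, and next time use room-temperature Ficoll, a 1:3 dilution and no brake.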